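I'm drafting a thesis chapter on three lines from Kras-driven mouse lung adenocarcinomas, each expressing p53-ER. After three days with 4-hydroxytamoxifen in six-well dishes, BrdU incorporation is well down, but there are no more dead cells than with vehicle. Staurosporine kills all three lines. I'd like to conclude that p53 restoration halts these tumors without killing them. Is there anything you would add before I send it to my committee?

Measure death in 3D first. Such lines can merely arrest on plastic while also undergoing apoptosis in Matrigel, as the tumors do. Staurosporine doesn't test whether your dishes permit p53-driven death.

Grow each line embedded in Matrigel for 48 hours, then give 100 nM 4-hydroxytamoxifen or vehicle daily for 72 hours, alongside monolayers. Stain intact gels with calcein AM and ethidium homodimer, and duplicates for cleaved caspase-3. If dead fraction and caspase staining both exceed vehicle, beyond colony centers, report apoptosis. Labs disagree about this format effect, so check it and show both results.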